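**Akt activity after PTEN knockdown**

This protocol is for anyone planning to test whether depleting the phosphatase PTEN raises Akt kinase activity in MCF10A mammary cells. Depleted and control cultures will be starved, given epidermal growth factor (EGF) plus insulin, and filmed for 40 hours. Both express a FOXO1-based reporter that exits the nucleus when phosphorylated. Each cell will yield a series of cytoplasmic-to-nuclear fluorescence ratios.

In starved MCF10A cells given EGF plus insulin, this reporter becomes Akt-specific only after about an hour.

1. Exclude at least that hour, because its signal cannot be credited to Akt alone.
2. Titrate two Akt inhibitors, MK2206 and ipatasertib, in separate wells. Find when each suppresses the response, since their agreement ties it to Akt.
3. Choose a window within that period, such as 8.5–40 hours. Possible saturation during the first 4–8 hours could hide differences.
4. Take each cell's median ratio over that window, and compare the cultures on those medians.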